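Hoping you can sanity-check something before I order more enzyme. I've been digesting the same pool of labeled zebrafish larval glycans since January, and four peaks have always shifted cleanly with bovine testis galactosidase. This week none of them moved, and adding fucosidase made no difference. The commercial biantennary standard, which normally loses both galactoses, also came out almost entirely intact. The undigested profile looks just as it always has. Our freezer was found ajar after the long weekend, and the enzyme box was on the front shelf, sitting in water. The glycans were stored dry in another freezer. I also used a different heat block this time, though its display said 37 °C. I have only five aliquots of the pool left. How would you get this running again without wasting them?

The galactosidase most likely died when the freezer thawed. Your standard failed too, and the undigested profile is unchanged, so the pool is almost certainly fine. I'd order a fresh vial now and troubleshoot only on the standard.

The causes worth considering, in order, are these:

1. The enzyme was inactivated by days of warmth or by water getting into the tube. Replace it, and treat the fucosidase as suspect if it shared the box. Its lack of effect tells you little, since you had no control for it.
2. The heat block is running hot. Check it with a thermometer in a tube of water, and go back to the old block meanwhile.
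3. The buffer is wrong or contaminated, especially if it was in that box. Make it fresh at the supplier's recommended pH, usually around 4 to 5.

For an answer today, incubate a little old enzyme with p-nitrophenyl beta-galactoside in fresh buffer for 30 to 60 minutes at a verified 37 °C, then add sodium carbonate. Little or no yellow compared with a no-enzyme blank points to dead enzyme. Without that substrate, digest the standard overnight in the old block with fresh buffer. If that works, the block or buffer was to blame.

When the new vial arrives, run the standard with new enzyme, old enzyme and no enzyme, using your usual amounts and incubation time. If even the new enzyme fails, measure the pH of the complete reaction and try a fresh standard. Test the fucosidase separately on a glycan carrying a linkage it cleaves.

Once the standard loses both galactoses, redissolve one pool aliquot, digest only enough for a good injection with the standard alongside, and freeze the remainder. If your four peaks shift, you're back in business with four aliquots untouched. Keep any leftovers from this week's failed digests too, because those glycans should be intact and can be cleaned up and digested again.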